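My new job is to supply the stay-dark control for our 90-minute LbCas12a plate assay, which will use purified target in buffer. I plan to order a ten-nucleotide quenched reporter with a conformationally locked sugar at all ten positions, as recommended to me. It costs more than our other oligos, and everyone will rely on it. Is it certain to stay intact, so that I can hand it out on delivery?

It's the right order, but I can't promise that for an untested reporter. With LbCas12a in vitro, short strands made wholly of locked nucleic acid (LNA) show no detectable cutting for hours by fluorescence, or overnight on a gel. My assay is that kind of system. Still, results vary from lab to lab, and my sequence and buffer could matter.

Could I economize? Full 2′-O-methyl and full phosphorothioate both still get cut, so the control would creep upward. Using just a few LNAs would delay or redirect cleavage, which isn't enough here. All ten stay.

The assurance I need takes one afternoon. I'll set up the LNA reporter and a plain DNA version, each with and without target, in our own buffer at 37 °C. I'll read for three hours, twice the assay length. Plain DNA has to climb with target, proving that the enzyme is active, while the LNA trace stays on its no-target baseline.

I'm ordering today and will hand out aliquots once I see that pattern.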